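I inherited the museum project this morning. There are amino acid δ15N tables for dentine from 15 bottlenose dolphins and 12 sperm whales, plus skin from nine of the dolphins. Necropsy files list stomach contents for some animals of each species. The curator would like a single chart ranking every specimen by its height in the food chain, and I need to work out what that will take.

Ordinarily I'd use glutamic acid minus phenylalanine, but that gap grows too slowly in cetaceans for the standard constants, partly because phenylalanine seems to become enriched too. I'd probably underestimate everyone.

My best candidate is proline, with TP = 1 + (Pro − Phe − 3.1)/4.5. It gives believable trophic positions for Norwegian killer whale skin, but other labs' results are mixed. It can put species in the wrong order, and in dentine it may even reverse diet groups.

So I need three checks before anything else, covering dolphin skin, dolphin dentine and sperm whale dentine. For each, I'll weight prey TP by dietary share, add one, and see whether the formula comes close. Any set that misses badly gets no estimate.

Even if all three pass, I can't defend a single ranking. I'll offer separate panels for each population and tissue.

Could threonine rescue a failure? It can be informative in teeth, but I can't depend on it across tissues. For subtle differences, I'll cluster multi-amino-acid profiles within each set and interpret them using the necropsy files.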